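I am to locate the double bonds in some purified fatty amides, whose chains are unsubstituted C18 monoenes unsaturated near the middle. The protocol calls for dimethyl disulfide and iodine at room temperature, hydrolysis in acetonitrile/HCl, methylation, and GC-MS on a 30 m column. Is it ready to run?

Multiple double bonds would complicate the spectra, but these chains have only one.

I do notice successive reactive treatments, which can remake a susceptible molecule before it is identified. Iron added to an oxygenase assay can do that, probably by rearranging the enzyme's peroxide product. Here the susceptible feature would be an allylic oxygen. Allylic acetates give mainly paired thioethers and only minor tris(methylthio) products, while allylic alcohols give normal adducts that acid degrades mostly to thioethers.

My chains carry no such substituent. Isolated double bonds form ordinary adducts, and those are known to survive acetonitrile/HCl. I will run the protocol unchanged and assign each position from cleavage between the two sulfur-bearing carbons.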